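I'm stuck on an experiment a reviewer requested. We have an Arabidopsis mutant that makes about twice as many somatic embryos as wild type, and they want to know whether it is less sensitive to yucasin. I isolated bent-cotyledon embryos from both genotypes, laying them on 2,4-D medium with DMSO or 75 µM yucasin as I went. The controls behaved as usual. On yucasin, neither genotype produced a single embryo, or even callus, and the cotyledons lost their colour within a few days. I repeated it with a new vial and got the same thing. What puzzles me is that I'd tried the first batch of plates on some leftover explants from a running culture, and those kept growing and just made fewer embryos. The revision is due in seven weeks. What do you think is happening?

Most likely, the embryos died because they went onto yucasin straight after dissection. Your leftover explants were already established, so they survived the same plates. Dead tissue hides any difference between genotypes, so give all embryos one day on 2,4-D without yucasin first. That should let them survive and still starts treatment well before new embryo identity appears.

Start both genotypes now, transferring the next day to 0, 25, 50, 75 and 150 µM, with equal DMSO (0.1% or less) and three plates of ten embryos each. Move the controls too. On 2,4-D, expect to need about 50 µM or more to reduce yield. The early sensitivity is not well characterised, so also plate a few directly onto 75 µM to confirm the cause. If precultured explants still bleach, try 5 and 10 µM or a longer preculture.

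Bleaching will reveal the usable doses within a week, so start your repeat then. Move explants to hormone-free medium on day 14 and score survival and embryos separately at three weeks. Express yields relative to each genotype's own control and test the genotype by dose interaction, since the mutant starts twice as high.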